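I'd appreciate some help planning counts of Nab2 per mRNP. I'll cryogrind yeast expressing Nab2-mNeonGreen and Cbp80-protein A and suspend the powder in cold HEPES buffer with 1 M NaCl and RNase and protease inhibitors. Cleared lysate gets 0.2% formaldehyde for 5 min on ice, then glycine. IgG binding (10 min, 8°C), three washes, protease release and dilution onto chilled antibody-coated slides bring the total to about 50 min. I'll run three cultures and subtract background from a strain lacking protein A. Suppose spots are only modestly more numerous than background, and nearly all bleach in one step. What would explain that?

I'll follow Nab2 from the cell to the slide. Cryogrinding should leave it on its mRNPs, but the powder then thaws into 1 M NaCl with nothing yet crosslinked. Nab2's grip on RNA, and many of the contacts that package an mRNP, depend partly on electrostatics. At several times physiological salt, I expect much of it to come off during suspension and clearing, and the cap-binding complex may loosen too. Nab2's zinc fingers also use base stacking, so some could remain, but I wouldn't expect native occupancy. RNase and protease inhibitors can't prevent this dissociation.

Formaldehyde arrives afterwards and can only fix what is still together. The beads then collect Cbp80 with or without partners, while freed Nab2 leaves in the flow-through and washes. After protease release, fully stripped particles are invisible. The spots I see are the occasional particle retaining one Nab2, plus stray monomers carried through nonspecifically. Both bleach in one step. The strain lacking protein A measures that carryover but says nothing about what was lost.

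Could the loss instead occur during handling or imaging? Fifty cold minutes, mostly after crosslinking, should cost much less than the salt exposure. Immature or prebleached mNeonGreen also lowers counts, but if roughly 70% of tags were visible, a four-copy particle would show two or more steps about 90% of the time. Dark tags therefore can't readily explain both the scarcity of spots and the nearly uniform single steps.

My likeliest explanation is that 1 M NaCl stripped the mRNPs before fixation, so I wouldn't read this as one Nab2 per mRNP. I would lyse and crosslink in low to moderate salt, roughly 50 to 150 mM potassium acetate, saving any stringent washes for after the quench. Splitting one powder between the two buffers should give more spots and more multistep bleaching in low salt, with more Nab2 per Cbp80 in the eluate.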